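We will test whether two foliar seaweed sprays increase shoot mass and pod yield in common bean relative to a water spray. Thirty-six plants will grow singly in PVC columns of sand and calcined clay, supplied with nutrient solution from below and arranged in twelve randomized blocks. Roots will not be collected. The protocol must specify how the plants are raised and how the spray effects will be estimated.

Every column, including controls, will receive an open-bottomed polyethylene sleeve before filling. Under this kind of culture, soybean is stunted and shallow-rooted in bare PVC but reaches healthy maturity when sleeved. Chemicals from the pipe or physical conditions at its wall might be responsible. Should bean prove similarly sensitive, bare columns would give us spray effects on stunted plants, which blocking could not correct.

The medium will be 60% granitic sand and 40% Safe-T-Sorb by volume. Any substitute clay must first carry beans to maturity, since Turface wicks well but leaves soybeans in this system spotted and often dead.

Omitting sleeves would require a preliminary comparison of about five lined and five bare columns of our pipe, mix and cultivar, randomized, equally fertilized and amply watered. Both groups would have to thrive equally in shoot mass, rooting depth and leaf health at maturity.

We will model each outcome by spray and block, reporting differences from the control with confidence intervals. The experiment will proceed with all 36 columns lined.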